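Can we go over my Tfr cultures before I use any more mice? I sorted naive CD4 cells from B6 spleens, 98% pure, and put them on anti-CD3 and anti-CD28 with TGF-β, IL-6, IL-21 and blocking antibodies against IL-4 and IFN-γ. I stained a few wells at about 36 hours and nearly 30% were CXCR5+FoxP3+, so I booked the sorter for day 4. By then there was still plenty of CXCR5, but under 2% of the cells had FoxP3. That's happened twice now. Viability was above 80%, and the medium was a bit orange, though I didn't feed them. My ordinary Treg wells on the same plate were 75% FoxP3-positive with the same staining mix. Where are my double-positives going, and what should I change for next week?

Most likely they are switching FoxP3 off, so leave out the IL-6 and IL-21. TGF-β plus IL-6 is essentially a Th17 recipe, in which naive cells can express FoxP3 early and then lose it as IL-6 and IL-21 signal through STAT3. Your 36-hour cells were probably transitional, so sorting earlier is unlikely to give a stable population. TGF-β can induce both markers without these cytokines, and the cells' own IL-2 supports FoxP3 while permitting CXCR5.

FoxP3-negative cells may also be outgrowing them, with spent medium adding to the problem. The good viability argues against wholesale death, and your Treg wells show that the FoxP3 stain works.

Yields may differ in your hands, so I would hold off on the sorter and use one spleen for a small comparison:

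1. Seed 4 × 10^4 naive cells in 200 µL per flat-bottom well, coated with anti-CD3 and anti-CD28 at 2 µg/mL each. Add only TGF-β and your two blocking antibodies at seeding, starting at 5 ng/mL and 10 µg/mL each. Added IL-2 suppresses CXCR5, while anti-IL-2 reduces FoxP3. CXCR5 lags behind FoxP3, so judge these wells on day 3.5, your eventual sort day.
2. Keep your current condition, with and without a half-medium change containing fresh cytokines on day 2. This tests whether feeding matters.
3. Make ordinary Tregs for three days, then wash and replate with only TGF-β and the two antibodies. IL-6 and IL-21 erode FoxP3 here too.
4. As a fallback, sort CD4+CD25-high Tregs and activate them with TGF-β, IL-6 and IL-21. Their FoxP3 is much more stable, although this is best tried with immunised donors.

Label with a division dye and count cells at 36 hours and on days 3.5 and 4, staining for FoxP3, CXCR5, Bcl6, PD-1 and RORγt. Falling FoxP3-positive numbers with rising RORγt favour Th17 diversion, whereas steady numbers in an expanding culture indicate outgrowth. Include a CXCR5 FMO on the cultured cells and exclude dead cells and doublets, because blasts have high background.

If you need real Tfr cells for functional work, sort CD4+CD19−CXCR5+PD-1+ cells from draining nodes about seven days after immunisation. Use a FoxP3 reporter or high GITR to identify them, since intracellular FoxP3 staining kills the cells.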